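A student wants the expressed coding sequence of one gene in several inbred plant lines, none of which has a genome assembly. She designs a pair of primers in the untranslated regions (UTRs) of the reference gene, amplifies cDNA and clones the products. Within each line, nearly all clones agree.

**Does the commonest clone represent the commonest transcript?**

Not necessarily. Even inbred lines can splice duplicated first exons onto shared downstream exons. If their 5′ UTRs differ, the primer can decide which transcript dominates the clones.

**How should she design the experiment?**

She should amplify every line from the outset with two non-overlapping 5′ UTR forward primers, each paired separately with one reverse primer, and tally the reactions separately. Repeating one PCR repeats its bias.

**What if the tallies disagree?**

She should sequence the genomic locus, including upstream DNA, assign transcripts to copies and report every confirmed form.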